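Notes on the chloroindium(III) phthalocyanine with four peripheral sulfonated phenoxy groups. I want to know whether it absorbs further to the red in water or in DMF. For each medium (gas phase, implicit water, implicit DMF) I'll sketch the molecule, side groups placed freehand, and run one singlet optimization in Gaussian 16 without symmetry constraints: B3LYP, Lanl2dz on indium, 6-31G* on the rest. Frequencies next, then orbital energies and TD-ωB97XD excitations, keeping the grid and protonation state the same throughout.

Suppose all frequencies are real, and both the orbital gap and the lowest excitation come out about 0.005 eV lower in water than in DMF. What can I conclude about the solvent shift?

For a Q band near 680 nm, 0.005 eV is roughly 2 nm. A small difference is expected, since water and DMF are both polar enough that a continuum model responds almost identically to them.

Could the freehand side groups contribute that much? Each phenoxy group has several accessible orientations, and its twist changes how the oxygen donates into the ring and where the sulfonate sits. As a rough estimate, conformers could differ in excitation energy by a hundredth of an eV or more. This would largely cancel if both solvents shared a conformer, but separate sketches can settle into different minima. Real frequencies only establish that each is a local minimum, and the gap and excitation share a geometry, so their agreement is no independent check.

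To isolate the solvent, I should carry the same conformer into both media and repeat for several low-energy conformers. The present runs give nearly equal absorption energies and cannot tell me which solvent lies further to the red.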